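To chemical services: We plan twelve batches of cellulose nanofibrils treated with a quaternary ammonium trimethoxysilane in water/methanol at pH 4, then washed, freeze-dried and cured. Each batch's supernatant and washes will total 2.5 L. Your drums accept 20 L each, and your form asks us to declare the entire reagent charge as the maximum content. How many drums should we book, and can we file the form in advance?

Reply: Your wash comes before the step that fixes the coating, and anything still unanchored can leave with the liquid. At pH 4, these fibrils can lose essentially all their silane, probably because it condenses too slowly.

That could upset a booking only if we estimated the waste by subtracting what the fibrils were supposed to retain. Your declaration already counts all the silane, so it holds even if none stays on the solid, and the drum count depends only on volume.

Twelve batches make 30 L. Book two drums and file the form now, listing the full methanol and silane charges as usual.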